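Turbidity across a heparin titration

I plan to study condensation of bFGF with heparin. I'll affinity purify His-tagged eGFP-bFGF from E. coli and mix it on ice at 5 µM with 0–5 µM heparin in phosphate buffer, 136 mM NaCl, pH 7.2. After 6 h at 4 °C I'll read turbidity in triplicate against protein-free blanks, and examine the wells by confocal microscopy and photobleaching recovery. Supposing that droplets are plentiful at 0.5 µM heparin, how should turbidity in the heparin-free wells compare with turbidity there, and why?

Turbidity reports protein that has gathered into particles large enough to scatter light, so the comparison depends on where the protein goes without heparin. At 5 µM, the fusion is only about 0.23 mg/mL. It could remain dissolved, condense by itself or aggregate.

Self-condensation deserves consideration because eGFP is negatively charged and dimerises weakly, while bFGF is basic. However, the dimerisation constant is roughly 100 µM, leaving about a tenth or less of the protein paired, and pairing alone does not build a network. Near-physiological salt screens attraction between the domains, and no crowding agent is present. The tag may shift the phase boundary, but is unlikely to produce droplets here.

Aggregation is the other possibility, since bFGF is less stable without heparin. Rivalling plentiful droplets would require substantial precipitation, but that instability mainly matters on warming. Dilute protein mixed on ice and held at 4 °C for six hours should remain largely folded and soluble. It then contributes almost nothing to a reading near 600 nm, clear of the eGFP absorbance that a protein-free blank would not subtract.

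The heparin-free wells should therefore be much less turbid than those with 0.5 µM heparin, reading close to the blank and showing diffuse fluorescence. Heparin supplies the multivalent, negatively charged chains that gather several bFGF molecules each and promote their association into light-scattering droplets. Without that scaffold, the protein stays dispersed.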